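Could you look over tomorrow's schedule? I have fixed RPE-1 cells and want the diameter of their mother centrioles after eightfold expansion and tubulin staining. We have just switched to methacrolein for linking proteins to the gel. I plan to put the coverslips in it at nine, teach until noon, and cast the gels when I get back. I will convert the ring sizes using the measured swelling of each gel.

Do the anchoring after class, because it should last just 7–10 minutes. Use 0.1% (v/v) methacrolein at 37 °C, remove it promptly, and wash three times in PBS, 5 minutes each, before casting. Three hours would leave centrioles expanded roughly fivefold inside your eightfold gel, making your answer about 40% low. Even 20 minutes loses around 15%. Evidence for the exact window is limited, so check about 20 end-on rings. Their mean diameter divided by an independent native diameter for that marker should match the gel factor.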